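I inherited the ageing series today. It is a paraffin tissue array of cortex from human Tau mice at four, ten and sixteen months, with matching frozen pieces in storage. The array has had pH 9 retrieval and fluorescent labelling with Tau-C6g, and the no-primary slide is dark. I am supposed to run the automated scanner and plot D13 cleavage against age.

What would the scanner actually measure? Tau-C6g binds something unidentified in paraffin mouse brain even where its epitope is absent. Fluorescence detection cannot change what the primary binds, and my dark slide never tested that. Even a steady rise with age would only be immunoreactivity. Evidence on other staining conditions is lacking, so I would need blank wild-type cores and successful preadsorption to trust ours.

I will put the frozen pieces through SDS-PAGE and blot them, at about 20 µg per lane, adding wild-type cortex. My reference will be 200 ng of recombinant human Tau cut with 330 ng of active Caspase-6 for one and four hours at 37°C. I also need uncut Tau and a digested, heat-cleared brain extract. A light-chain-specific secondary will keep mouse heavy chains from confusing things.

A Tau-sized Tau-C6g band counts if the wild-type and uncut lanes lack it. However, I cannot plot empty lanes as zero cleavage. The antibody can overlook cleaved Tau from brain, so those ages would stay unresolved, especially if my digested extract is blank too.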